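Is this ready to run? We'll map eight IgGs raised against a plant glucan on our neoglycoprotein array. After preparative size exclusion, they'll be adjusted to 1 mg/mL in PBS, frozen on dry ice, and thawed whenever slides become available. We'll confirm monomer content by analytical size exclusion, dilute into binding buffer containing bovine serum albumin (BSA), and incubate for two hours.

Not quite, since the samples face an unprotected stress after purification, and your release test measures something other than binding. A protein can keep its apparent size yet become sticky, probably through slight aggregation or unfolding.

With IgG frozen in PBS, this can yield false hits on a select few array spots despite good monomer content. You could assign your clones cross-reactivities they don't have.

Add a stabilizer before the dry ice. Trehalose at 0.2 M is one option, but it is made of glucose and might compete with a glucan, so I'd use BSA. Finish your concentration and size measurements, save an unfrozen reference, and add one part 10% BSA to nine parts antibody. Freeze single-use aliquots. Let the array decide whether a sample is sound, and question any that gains binding to dinitrophenylated BSA or the Kdo trisaccharide.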